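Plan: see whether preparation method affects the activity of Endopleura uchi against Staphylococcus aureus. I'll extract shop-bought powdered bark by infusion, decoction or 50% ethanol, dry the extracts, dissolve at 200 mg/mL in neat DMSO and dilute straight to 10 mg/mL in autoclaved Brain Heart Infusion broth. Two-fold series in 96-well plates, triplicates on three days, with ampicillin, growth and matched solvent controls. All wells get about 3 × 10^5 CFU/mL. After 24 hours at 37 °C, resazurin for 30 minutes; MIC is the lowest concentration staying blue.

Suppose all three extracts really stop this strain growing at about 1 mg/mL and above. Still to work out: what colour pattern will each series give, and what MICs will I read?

Let's write out the series, taking these as final concentrations: 10, 5, 2.5, 1.25, 0.625 mg/mL and downwards. DMSO starts at 5% and is only about 0.6% at 1.25 mg/mL, too little to set our endpoint.

What do the extract wells contain that our controls lack? One possibility is microbes from the bark, since spores can survive hot water, ethanol and DMSO. The broth is autoclaved, though, and extraction, drying and neat DMSO should remove most vegetative organisms. To shift the MIC, survivors in a fraction of a milligram of extract would have to grow heavily at a concentration that stops S. aureus. That could spoil an occasional well, but is unlikely across the series.

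The other difference is the bark's brown colour and polyphenols, which can precipitate broth components and reduce resazurin chemically. Solvent controls won't cancel this, and the strongest wells may look muddy or purplish. Our deciding well has only an eighth of the top concentration, however, and gets just 30 minutes with the dye. It would need extensive chemical reduction to resemble an overnight culture, so a tinted blue is more likely. An uninoculated series of each extract, incubated and given dye alongside, will show us that background and reveal contamination too.

We therefore expect all three series to stay blue from 10 down to 1.25 mg/mL, allowing for discoloration at the top, and turn pink at 0.625 mg/mL and below. Growth and solvent controls should be pink, and inhibitory ampicillin wells blue. We will read an MIC of 1.25 mg/mL for each extract, with no effect of preparation method detectable at two-fold resolution.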